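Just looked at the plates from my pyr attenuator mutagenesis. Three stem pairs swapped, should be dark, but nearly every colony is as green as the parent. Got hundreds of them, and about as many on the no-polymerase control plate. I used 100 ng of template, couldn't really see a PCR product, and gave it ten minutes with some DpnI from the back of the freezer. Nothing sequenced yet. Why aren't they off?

Those colonies are almost certainly unmutated parent. Getting as many without polymerase means template survived the DpnI, and the missing band suggests the PCR made little or nothing. Your stem design hasn't been tested yet.

Repeat with 1 to 5 ng of template and a high fidelity polymerase for 25 cycles, allowing about 30 seconds per kb of the whole plasmid. Try an annealing gradient with and without 3% DMSO, since primers covering a stem tend to fold. Get a clear band of the right size before transforming. If you're using fully overlapping primers and still see nothing, switch to back-to-back primers with the changes in their 5' tails, then phosphorylate and ligate. Putting the junction in the loop keeps the two stem arms on separate primers.

Digest with 10 to 20 units of fresh DpnI per 50 µl for one to two hours at 37 °C. The template must come from a dam-positive strain such as DH5α, or it won't be cut. Keep the no-polymerase control, which should now be nearly empty.

Since you say nearly every colony is green, restreak and sequence three or four of the dark ones today, as you may already have the mutant. From the repeat, sequence a few regardless of colour, in case the real mutant is green. If the PCR keeps failing, order the attenuator as a synthetic fragment.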